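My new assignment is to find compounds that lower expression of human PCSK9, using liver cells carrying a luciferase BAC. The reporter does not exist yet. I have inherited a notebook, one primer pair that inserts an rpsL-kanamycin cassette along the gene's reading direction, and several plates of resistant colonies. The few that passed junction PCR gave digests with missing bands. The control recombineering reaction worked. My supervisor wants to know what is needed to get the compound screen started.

The screen depends on an intact reporter, since a BAC missing regulatory DNA could mislead me about every compound. I could pick more colonies, but the working control and damaged positives make me suspect that this intermediate propagates poorly.

All the attempts share one cassette direction. That looks harmless for a temporary insert with a promoter of its own, yet at human transthyretin it is reversal that makes a stable intermediate obtainable. Nobody has established why, and one locus is thin support, so I must test the idea on PCSK9.

Before repeating anything, I will order primers with the same genomic arms and the two cassette-annealing portions switched. I also need to re-pair my junction primers, or correct reversed clones will look negative. I will screen a 96-well plate, run pulsed-field digests on positives, and transfer good DNA into fresh streptomycin-resistant cells under backbone and kanamycin selection.

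If the pattern and streptomycin sensitivity hold after regrowth, I will restore recombineering and swap in luciferase, reading with PCSK9. Cell work waits until I have retransformed, digested and sequenced that product.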